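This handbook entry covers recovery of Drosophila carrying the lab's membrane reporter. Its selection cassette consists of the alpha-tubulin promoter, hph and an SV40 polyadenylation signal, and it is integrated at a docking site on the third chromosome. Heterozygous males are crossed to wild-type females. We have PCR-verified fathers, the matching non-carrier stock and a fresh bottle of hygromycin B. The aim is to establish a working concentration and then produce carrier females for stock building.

Use ordinary selection at a constant 25°C. Repeated heat shocks are called for when resistance depends on an Hsp70 promoter whose basal output is too low, a particular risk with hph. This cassette uses the constitutive tubulin promoter, so heat should give no benefit and only the dose needs calibrating.

1. Dispense 8 mL of food per vial, dry it overnight and poke about 20 holes three-quarters deep. The holes help the drug reach burrowing larvae.
2. Add 160 µL of aqueous hygromycin B at 50 times each final concentration, or water for vehicle controls. Wait 48 hours so that it soaks in.
3. Prepare four vials per dose for the cross and four for non-carriers of the same background. The non-carriers reveal which doses permit escapers, while the cross reveals which doses harm carriers.
4. Add three mating pairs per vial on day 0 and remove them on day 7. Equal laying periods make yields comparable, and removal keeps parents out of the counts.
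5. Collect adults as they emerge, counting through day 21 so that slow developers are included.
6. Divide adults on drug by adults on vehicle for each cross. Choose the lowest dose that kills all non-carriers while leaving the transgenic cross near 50%, because half of its offspring inherit the cassette. If survival is much lower, check for excess drug.
7. Genotype survivors by PCR, since a plausible count alone does not prove that they are carriers.
8. Estimate carrier females per vial as vehicle yield multiplied by one quarter and by the fraction of carriers surviving the drug. Divide the target by this number, and add spares for missed virgins and infertile crosses.
9. Run the production vials at the chosen dose and 25°C, so that they match the calibration. Rear any flies for behavioural assays without drug, because its behavioural effects are not established.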